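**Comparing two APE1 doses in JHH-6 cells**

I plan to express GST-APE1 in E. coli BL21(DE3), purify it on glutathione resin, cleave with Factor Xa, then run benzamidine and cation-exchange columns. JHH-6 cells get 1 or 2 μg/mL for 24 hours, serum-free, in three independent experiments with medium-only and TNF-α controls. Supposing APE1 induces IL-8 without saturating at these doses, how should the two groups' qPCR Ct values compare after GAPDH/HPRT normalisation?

Ct falls by about one cycle for each doubling of transcript, assuming efficient amplification. The relevant quantity is ΔCt, the IL-8 Ct minus the mean Ct of GAPDH and HPRT.

Endotoxin or bacterial protein carried over from E. coli could also induce IL-8, and would double along with the APE1 dose. However, affinity purification followed by cation exchange should remove most bacterial protein and much of the negatively charged lipopolysaccharide. Serum-free medium also supplies no LPS-binding protein or soluble CD14, which blunts the response to traces. Residual contamination could add to the signal, but reversing the dose order would require toxicity or saturation, which is unlikely here. Factor Xa can signal through protease-activated receptors, but the benzamidine and ion-exchange steps should leave too little to matter.

Given the supposed unsaturated induction, the 2 μg/mL group should have a lower normalised IL-8 Ct than the 1 μg/mL group, and both should lie below the medium-only control. If induced transcript is roughly proportional to dose and well above baseline, the gap will approach one cycle (ΔΔCt near −1, or twofold more mRNA). A shallower response or substantial basal expression will make it a fraction of a cycle.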